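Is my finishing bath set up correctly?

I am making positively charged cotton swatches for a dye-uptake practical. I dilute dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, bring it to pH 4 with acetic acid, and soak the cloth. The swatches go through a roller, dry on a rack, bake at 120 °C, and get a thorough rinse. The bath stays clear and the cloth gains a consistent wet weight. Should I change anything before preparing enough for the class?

Best answer: Keep your bath at pH 4 and carry on. Mild acid lets the silane hydrolyze while slowing its condensation, which gives you time to wet the cloth evenly.

That slowness becomes a problem when cellulose is washed before it is cured, as often happens with nanofibrils collected by centrifuge. The silane is probably still unfixed, and almost all of it can be lost. That workflow calls for about a day of reaction near pH 8.

Your swatches are baked before they are rinsed. The silane carried through the roller stays on the cotton as the solvent evaporates, so it is there to condense in the oven. Raising the pH would shorten the life of your bath and encourage particles to form.

Make the usual check on one swatch before doing the rest. Dip it and an untreated swatch in an anionic dye such as bromophenol blue, then rinse both equally. If the treated piece holds a stronger, even color, prepare the class set with the same roller pressure and baking time.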